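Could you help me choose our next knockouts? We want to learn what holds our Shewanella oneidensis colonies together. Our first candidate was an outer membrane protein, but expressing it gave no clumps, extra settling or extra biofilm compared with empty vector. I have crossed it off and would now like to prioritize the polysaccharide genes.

Put that protein back on the list for now. Colony cells are tightly packed, and both your assays can overlook sticking that depends on such contact.

Before ordering primers, pellet equal volumes of both strains at matched density. Without decanting or resuspending, roll the tubes at 33 rpm and follow the upper liquid's OD600 for two hours. This approach has had little testing across species, so adjust the spin until control cells escape gradually.

Run three independent experiments. If expression consistently reduces the area under the curve, and fully resuspended ODs match, knock out that gene first.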